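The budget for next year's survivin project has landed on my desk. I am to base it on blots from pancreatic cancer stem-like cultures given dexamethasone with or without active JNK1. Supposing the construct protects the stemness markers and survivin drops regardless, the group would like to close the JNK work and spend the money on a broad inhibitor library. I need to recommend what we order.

That blot wouldn't justify closing the JNK work. We would have replaced just one isoform, and in these cultures survivin mainly needs JNK2, while Sox2 and E-cadherin answer mainly to JNK1. We could spend a year searching elsewhere with the nearest candidate untested.

I need separate JNK1 and JNK2 knockdowns beside a nontargeting control, each blotted for both kinases and all three proteins. I expect survivin to track JNK2, making active JNK2 under dexamethasone the first rescue to try. I'll defer the library and budget for the siRNAs, antibodies and that construct.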